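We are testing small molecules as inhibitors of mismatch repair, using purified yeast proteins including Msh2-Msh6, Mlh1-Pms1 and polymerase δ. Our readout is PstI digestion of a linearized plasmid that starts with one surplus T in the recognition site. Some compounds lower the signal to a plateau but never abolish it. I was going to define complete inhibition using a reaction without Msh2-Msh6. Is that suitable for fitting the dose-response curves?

Set your baseline with polymerase left out and the entire incision system, Msh2-Msh6 included, left in. Match the compound and dose, because an inhibitor may change incision too.

Your plateau might contain no repaired DNA. Even with the surplus T present, PstI cuts the opposite strand. An Mlh1-Pms1 nick within about five bases on the T-bearing strand then finishes the break. A compound that blocks synthesis completely could still leave this signal.

Express each lane as 100 × fragments / (fragments + full-length linear DNA), take away its matched baseline, and fit the differences. Publish the uncorrected pairs as well, since the correction is only an estimate. Confirm once that nuclease-dead Mlh1-Pms1 removes the baseline bands.

Avoid subtracting your proposed reference. It misses those breaks, and it can also read too high, because polymerase δ may restore more sites by strand displacement once Msh2-Msh6 is gone. To show that your assay reports mispair recognition, swap in Msh2-Msh6(F337A). This mispair-binding mutant still holds displacement down, and recognition-dependent signal should disappear with it.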